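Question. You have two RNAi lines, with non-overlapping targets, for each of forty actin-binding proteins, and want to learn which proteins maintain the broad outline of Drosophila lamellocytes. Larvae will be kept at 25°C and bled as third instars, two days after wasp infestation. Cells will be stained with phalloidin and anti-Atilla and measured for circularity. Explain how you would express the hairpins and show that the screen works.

Model answer. Off-target silencing is the familiar hazard, but requiring agreement between the two independent hairpins largely deals with it.

The harder constraint is that the cells are measured soon after they arise. RNAi prevents replacement of a protein, and what is already there must decay or be diluted. Silencing that begins with a cell's final identity may therefore come too late.

The natural choices, atilla-Gal4 and msnF9-Gal4, start only during differentiation. Some actin-binding proteins would probably persist through the two days available, keeping the outline round and causing real regulators to be scored as negatives.

I would use Tep4-Gal4. Its reputation is as a progenitor driver, but it is active in both prohemocytes and lamellocytes, and gives a brighter reporter signal in lamellocytes than atilla-Gal4. It depletes protein there while sparing neighboring plasmatocytes, although how much it owes to early onset is unsettled.

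My positive control would be frl, Rac2 or Cdc42 RNAi, each of which makes lamellocytes stellate, with luciferase RNAi as the negative. WAVE and Arp2/3 are unsuitable, since lamellocytes look normal without them. After one hour of spreading on 0.5 mg/ml concanavalin A, the positive control should show reduced circularity. Before dismissing any candidate with an available antibody, I would confirm that staining is lost from lamellocytes and retained in plasmatocytes.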